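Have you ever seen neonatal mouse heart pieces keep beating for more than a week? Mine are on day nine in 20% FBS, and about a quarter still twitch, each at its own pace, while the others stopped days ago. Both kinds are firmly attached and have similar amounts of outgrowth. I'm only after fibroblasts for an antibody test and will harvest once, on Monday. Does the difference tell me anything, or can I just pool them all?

You can pool them all. Beating at day nine is well within the normal range for neonatal mouse heart explants, which can keep going for weeks. A twitching piece contains surviving, electrically coupled cardiomyocytes with some spontaneous activity, and each keeps its own pace because the pieces aren't connected. The quiet ones may have lost more myocytes or come from a less spontaneously active region. Neither says much about the fibroblasts, and similar attachment and outgrowth is the readout that matters.

For Monday, I'd do the following:

- Rinse twice with calcium- and magnesium-free PBS, since 20% serum inhibits trypsin well.
- Use 0.05% trypsin-EDTA or TrypLE for about 3 to 5 minutes at 37°C, stopping when the outgrowth rounds up. Quench with serum medium without breaking up the pieces.
- Pass the suspension through a 70 µm strainer to remove fragments, then spin at 300 g for 5 minutes.
- Plate on uncoated tissue culture plastic for 60 to 90 minutes, then replace the medium. Fibroblasts attach quickly, while most stray myocytes remain floating. Keep that supernatant in a spare well until you've seen that enough cells have stuck.

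For immunofluorescence, seed around 10,000 to 20,000 cells per cm² on gelatin-coated coverslips and fix after one or two days. For a western, grow them to about 80% confluence and rinse well before lysis to remove serum proteins. For flow, TrypLE is the gentler option, or use an enzyme-free buffer if the epitope is protease sensitive.

Include a secondary-only control, especially if your primary was raised in mouse. PDGFR-alpha is a useful identity check, since vimentin also labels endothelial cells and macrophages, and cardiac troponin T will reveal leftover myocytes. Expect a fair amount of alpha-SMA, because cardiac fibroblasts activate on plastic in serum. That matters mainly if your target marks resting fibroblasts, in which case test them straight away rather than passaging further.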